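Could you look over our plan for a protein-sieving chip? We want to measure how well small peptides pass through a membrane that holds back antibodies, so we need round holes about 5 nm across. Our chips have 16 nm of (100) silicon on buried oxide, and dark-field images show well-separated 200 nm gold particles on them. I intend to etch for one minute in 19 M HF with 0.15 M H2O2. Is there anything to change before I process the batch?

In silicon this thin, the shape of an opening depends strongly on the peroxide supply. At 0.15 M, large gold particles travel sideways, probably because oxide blocks the way down while plentiful oxidant keeps them cutting. Expect slits under 10 nm wide and up to micrometers long, although your bath is HF-rich enough to give straight pores in bulk silicon.

Keep the HF and bring the peroxide down to about 20 mM. Freshly mix water, 49% HF and 30% H2O2 at 160:320:1 by volume. Cover exposed backside oxide and apply 10–20 µL for about 60 seconds. Use full HF precautions, since a small skin exposure can kill. Your particles should detach and leave pores of 4–5 nm.

The evidence for this setting is qualitative, so sacrifice one chip first. Search SEM fields several micrometers wide, and halve the peroxide at unchanged HF if you find slits. Confirm that the oxide undercuts look circular by differential interference contrast microscopy, then size the pores by TEM before interpreting any sieving data.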